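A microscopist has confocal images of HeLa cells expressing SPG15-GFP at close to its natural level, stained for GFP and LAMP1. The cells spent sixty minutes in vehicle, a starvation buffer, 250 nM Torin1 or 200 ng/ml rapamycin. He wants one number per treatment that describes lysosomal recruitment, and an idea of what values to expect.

A punctum appears when enough SPG15 gathers on a lysosome to stand out from the cytosol. That gathering requires PI3P and the Rags, which also hold mTORC1.

As a working model, write the bound amount as B ∝ S × A, where S describes how favorable the Rag state and lipid are, and A is the access left by mTORC1.

Starvation switches the Rags and releases mTORC1, so B should rise. Either drug leaves nutrients present, giving no reason to expect the starvation gain in S. However, it traps mTORC1 on lysosomes, lowering A and hence B. Reasoning only from kinase activity or pathway order omits A.

To estimate the change, count LAMP1-associated puncta at a fixed threshold, keeping empty cells. Avoid total brightness, which includes released protein. For each replicate, calculate:

R = mean treated puncta per cell / mean vehicle puncta per cell.

Expect R > 1 for starvation and R < 1 for both drugs, with even basal puncta disappearing.

The model gives directions only, and competition is unproven: removing RAPTOR alone does not visibly boost recruitment. Test whether RAPTOR knockdown prevents the drug-induced fall.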